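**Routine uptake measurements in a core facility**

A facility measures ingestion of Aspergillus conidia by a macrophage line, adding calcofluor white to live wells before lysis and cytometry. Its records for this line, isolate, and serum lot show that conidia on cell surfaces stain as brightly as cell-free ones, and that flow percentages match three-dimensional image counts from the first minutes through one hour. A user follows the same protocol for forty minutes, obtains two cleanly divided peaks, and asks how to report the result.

The user should report the dim peak as ingested conidia. A dye exclusion assay is sound when exposed conidia reliably take up the stain, and the facility has established this under the very conditions being used.

Trouble comes when host cells alter the staining of conidia they have not swallowed. Airway epithelium can have this effect, typically producing a continuous spread of fluorescence in which many external conidia fall below a cell-free gate. In such cultures, ingestion must be judged from confocal z-stacks with the host membrane marked.

In the present case, surface conidia are known to stay bright, the peaks are distinct, and agreement with imaging covers both the start of the incubation and the chosen time. No further microscopy is called for.

Draw the boundary between the peaks, confirm that the day's cell-free sample falls on the bright side, and divide the dim count by the total conidial count. Multiply by 100 to obtain the percentage of cell-associated conidia ingested. Revisit the validation if the cell type, isolate, serum, or incubation period changes.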